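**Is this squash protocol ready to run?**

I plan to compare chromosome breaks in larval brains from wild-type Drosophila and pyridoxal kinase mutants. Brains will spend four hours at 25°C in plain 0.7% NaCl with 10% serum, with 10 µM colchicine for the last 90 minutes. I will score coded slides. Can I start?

**Best answer**

You are relying on one drug to act equally on two genotypes. That fails when the condition being studied changes how cells respond to the drug, leaving one group less well prepared.

These mutants can do that, but they need added sugar. In 1% glucose, about 40% of their mitotic cells keep spindles despite colchicine. Including 1.7 mM tyrosine then roughly halves the resistance without detectably changing breakage, whereas pyridoxal phosphate also suppresses the breaks.

Your saline has no added sugar, so both genotypes will lose their spindles. Run it as written, aiming for 800 metaphases from at least eight brains per genotype.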